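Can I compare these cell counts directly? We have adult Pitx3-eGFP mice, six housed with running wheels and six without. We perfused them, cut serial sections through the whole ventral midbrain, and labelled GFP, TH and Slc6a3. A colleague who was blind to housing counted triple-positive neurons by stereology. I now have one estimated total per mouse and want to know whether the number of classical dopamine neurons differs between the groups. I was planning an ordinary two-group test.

Yes, your plan is fine.

This reporter causes trouble when adult midbrain is dissociated and everything green is collected as dopamine neurons. Pitx3 also marks mostly medial neurons with little dopamine transporter, roughly half of which are not dopaminergic. They can go from a small minority in tissue to over half of the sorted cells, so such a pool needs a second identity marker and a comparison with sections.

Your counts come from fixed sections, with TH and Slc6a3 read in each cell. No neuron had to survive isolation to be counted, and GFP alone never qualified one. There is therefore no recovery bias to correct.

Treat each mouse as one observation, plot the twelve totals, and check the precision of the stereological estimates as you normally would. Compare the groups with Welch's t-test, and report the difference in means with its confidence interval. In the methods, state that you counted neurons positive for all three markers, so that readers know which population the result describes.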